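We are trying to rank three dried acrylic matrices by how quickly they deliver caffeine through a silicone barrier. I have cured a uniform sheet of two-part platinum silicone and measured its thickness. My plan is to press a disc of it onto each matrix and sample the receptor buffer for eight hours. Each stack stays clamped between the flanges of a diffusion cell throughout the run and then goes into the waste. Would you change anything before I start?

Go ahead with the sheet you have made. Curing silicone separately becomes a problem when it serves as the skin adhesive of an acrylic patch. Pulling that patch off loads the weak bond between the layers, and the silicone may stay behind. The remedy there is to cure liquid silicone on the thoroughly dried acrylic.

Your stacks are held by a clamp and then discarded, so that bond never has to survive peeling. Cutting every barrier from one sheet also helps keep the comparison fair.

Check the thickness of each disc, lay it on the matrix without trapping air, and tighten the cells consistently. Run replicates of each formulation at the same temperature and stirring speed, keeping the receptor under sink conditions and free of bubbles. Correct the cumulative caffeine amounts for the samples withdrawn, divide by the exposed area, and plot them against time. Rank the matrices by their slopes over a shared linear interval, or by the amount delivered at eight hours if the curves have no such interval.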